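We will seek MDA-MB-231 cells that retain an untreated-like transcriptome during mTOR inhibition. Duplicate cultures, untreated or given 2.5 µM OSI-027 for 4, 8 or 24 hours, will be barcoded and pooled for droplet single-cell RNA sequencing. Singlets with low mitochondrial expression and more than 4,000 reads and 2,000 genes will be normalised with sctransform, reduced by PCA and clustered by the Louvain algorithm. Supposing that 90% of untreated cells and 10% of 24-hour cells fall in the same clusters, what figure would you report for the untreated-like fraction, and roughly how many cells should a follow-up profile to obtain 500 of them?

Droplet sequencing captures a fraction of each cell's transcripts, and that fraction varies between cells. Sctransform models each gene's counts against the cell's total and passes the residuals to PCA, so Louvain clustering groups cells mainly by relative expression. Barcoding and pooling also mean that all conditions share the same capture and library preparation.

It is reasonable to ask whether capture depth could still create the untreated-like group, particularly as mTOR inhibition can shrink cells and lower their RNA content. For that to happen, residual depth effects would have to outweigh the drug response, or these cells would have to be too sparsely sampled to show it. Neither is likely here. Requiring more than 4,000 reads and 2,000 genes removes the poorly sampled cells, and normalisation removes most of the remaining dependence on depth. A day of mTORC1 and mTORC2 inhibition also changes growth, metabolic and cell-cycle genes together, giving a broad signal that should be readily detectable in cells of this quality.

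I would report that about 10% of quality-filtered cells have an untreated-like transcriptome after 24 hours of OSI-027, defined as membership of the clusters containing 90% of untreated cells. Give the values for the two cultures alongside the pooled figure. Allowing for the untreated cells that fall outside those clusters would only move the estimate to about 11%, so the directly observed 10% is the simpler figure to use.

To obtain 500 such cells on average, the follow-up needs 500 divided by 0.10, or about 5,000 quality-passing singlets from the 24-hour condition. Sampling variation at that size is roughly 21 cells (one standard deviation), so 5,500 would make reaching 500 very likely if the fraction holds. Scale that by your first run's pass rate: if 75% pass, for example, aim to recover roughly 7,300 treated cells.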